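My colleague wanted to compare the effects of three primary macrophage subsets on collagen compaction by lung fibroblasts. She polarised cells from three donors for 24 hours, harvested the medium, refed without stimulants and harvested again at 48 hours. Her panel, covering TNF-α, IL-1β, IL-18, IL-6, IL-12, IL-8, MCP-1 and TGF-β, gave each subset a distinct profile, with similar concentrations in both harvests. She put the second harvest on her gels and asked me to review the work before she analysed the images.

Compare the two harvests first, because that decides whether the gels received the signals that distinguish the subsets. Here the profiles carried over into the second day, so her choice of medium is sound and she should analyse the images as planned.

Refeeding causes trouble when M1 cells release their inflammatory cytokines in one early burst, as THP-1 cultures can. The second harvest then lacks those cytokines, and the subsets may appear falsely similar. That would call for recombinant mixtures based on the first harvest. Her cells kept secreting, so rebuilding the medium would add work while leaving out vesicles, lipids and unmeasured proteins.

She should calculate percentage compaction as 100 × (1 − area/initial area) at 24, 48 and 72 hours. She should then average replicate gels within each donor and compare the subsets with one another and with plain medium at the same serum concentration. If the subsets compact the gels similarly, she can report that she detected no difference under these conditions, giving the uncertainty that comes with three donors.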